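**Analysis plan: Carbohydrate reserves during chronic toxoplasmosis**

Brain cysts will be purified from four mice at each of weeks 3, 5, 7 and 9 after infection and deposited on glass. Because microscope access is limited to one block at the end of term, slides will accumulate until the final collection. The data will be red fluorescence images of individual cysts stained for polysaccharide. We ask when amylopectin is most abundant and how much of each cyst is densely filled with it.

The images arise when periodic acid creates aldehydes in amylopectin and Schiff reagent binds them to form a fluorescent product. Brightness also depends on earlier handling. Methanol at −20 °C might seem the natural way to hold carbohydrate samples, but these granules are water-insoluble, and fixing and storing them that way lowers the signal. The time course would keep its general shape while the densely filled area would be understated.

1. **Preservation is the critical step.** On each collection day, we will fix slides for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS) and transfer them to PBS at 4 °C. Slides fixed otherwise will not be pooled with them. We will also avoid methanol after paraformaldehyde, which is untested.

2. **Slide age will be checked.** Shelf life in PBS is unknown, so sister slides from a pilot preparation will be compared after one day and six weeks.

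3. **Staining will be uniform.** Slides will receive three tap-water washes, exactly 5 minutes in 0.5% periodic acid, exactly 10 minutes in Schiff reagent in darkness, and ten further washes. Schiff reagent will be diluted 1:10 in tap water unless piloting favors 1:4 or 1:20. Fluorescein-conjugated Dolichos lectin will mark the walls.

4. **Specificity will be verified.** Before staining, a spare slide will receive 10–25 units of amyloglucosidase in pH 4.6 citrate buffer overnight at room temperature. It should lose most of its signal relative to a buffer-only partner.

5. **Imaging will use one nonsaturating exposure.** We will record central optical sections of about 30 random cysts per time point, drawn across all four mice.

6. **The outcome will be each cyst's share of pixels per intensity class.** Initial 8-bit cutoffs of 10, 25 and 50 will be tuned to the histograms and then locked. We will summarize the shares by mouse and compare weeks.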